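Anyone simulating membranes might expect equal calcium density at the surface to mean equal binding. In fact, lipid-bound and fully hydrated ions mingle at one depth, and binding must be counted from contacts with lipid oxygens. The general difficulty is that a total for a region cannot say how much truly belongs to the structure there.

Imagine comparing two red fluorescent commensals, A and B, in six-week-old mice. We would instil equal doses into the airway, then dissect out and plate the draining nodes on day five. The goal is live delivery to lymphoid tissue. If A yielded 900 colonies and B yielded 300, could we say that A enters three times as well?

A colony count is another regional total:

- The surface layer matches the dissected specimen.
- Bound ions match bacteria in lymphoid tissue.
- Hydrated ions match bacteria in the capsule and attached vessels.

Both counts may overstate entry, by different amounts, so even the ranking could be wrong.

We could say only that more viable A was recovered. Either yield is possible with nearly all bacteria outside the lymphoid tissue. Pair the cultures with untrimmed nodes from separate day-five mice, sectioned at 10 µm and stained for B220 and CD3. Survey whole sections, classing each bacterium as surrounding, capsular or sinus, B-zone or T-zone, and compare the strains on the last two classes.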